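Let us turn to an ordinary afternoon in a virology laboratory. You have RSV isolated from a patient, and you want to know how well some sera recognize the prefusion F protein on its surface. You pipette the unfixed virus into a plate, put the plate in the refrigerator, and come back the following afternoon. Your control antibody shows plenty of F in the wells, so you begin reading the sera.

But what shape is that F in? Many clinical isolates deteriorate faster at four degrees than at twenty. After a day in the cold, a sensitive one may have lost half or more of its prefusion signal with total F unchanged, so you would probably undercount the antibodies you came for. Coat for an hour or two at twenty degrees, and use the plate straight away. We know little about virus bound to plastic, so check with a prefusion-specific antibody, and refrigerate only after your isolate has proved it can take the full wait.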